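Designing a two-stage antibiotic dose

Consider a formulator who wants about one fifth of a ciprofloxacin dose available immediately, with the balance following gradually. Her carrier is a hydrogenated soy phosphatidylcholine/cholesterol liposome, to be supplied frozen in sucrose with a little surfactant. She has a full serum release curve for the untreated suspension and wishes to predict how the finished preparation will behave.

A release curve from thawed liposomes contains two components: drug freed before the assay begins and drug escaping afterward. Surfactant chiefly controls the first. Freezing governs the second, because it crystallizes the internal drug and lowers its dissolved concentration. The untreated curve therefore overestimates the later rate about twofold.

The surfactant must also be compatible with freezing. Polysorbate 20 and Brij 30 qualify, but polysorbate 80 causes agglomeration even in sucrose. The reason is unknown, so every substitute requires a test freeze.

For this target, bracket 0.1% polysorbate 20 in suspensions containing 12.5 mg/mL drug and 90 mg/mL sucrose, and include one without surfactant. After thirty minutes of equilibration, freeze 1 mL volumes in liquid nitrogen. Thaw at room temperature, vortex, and promptly measure the burst percentage, B. Then calculate:

Predicted release = B + (1 − B/100) × F(t)

Here F(t) is percentage release from the surfactant-free frozen sample. Agreement with the measured curve indicates that surfactant altered only the burst. Make this check routinely, since the supporting evidence is limited and entirely in vitro.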